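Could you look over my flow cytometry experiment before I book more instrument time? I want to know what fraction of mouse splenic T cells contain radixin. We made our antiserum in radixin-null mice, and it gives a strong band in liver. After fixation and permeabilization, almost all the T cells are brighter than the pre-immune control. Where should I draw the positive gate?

Hold off on gating, because the cytometer cannot tell which protein bound your antibody. Those mice retained ezrin and moesin, but may have made antibodies against them anyway. If radixin is scarce in T cells, its relatives could supply the whole shift.

First, blot sorted mouse T cells beside liver for all three proteins, with purified standards to compare amounts. Next, run wild-type and radixin-null T cells identically. Fluorescence that survives the knockout is not radixin. If the shift persists, adsorb the serum against ezrin and moesin and retest. Gate only on signal that requires radixin.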